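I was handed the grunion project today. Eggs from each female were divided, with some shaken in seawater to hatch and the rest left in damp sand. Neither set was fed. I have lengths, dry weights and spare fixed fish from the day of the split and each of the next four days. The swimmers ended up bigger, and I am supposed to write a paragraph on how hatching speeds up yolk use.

That assumes yolk was all they had. Swimmers could swallow particles in seawater, which fish sealed in eggs cannot reach, and size won't distinguish that from faster yolk use. Unfed frog larvae can fill their guts within two days, though the evidence is sparse and may not extend to grunion. I'll photograph bellies from both sets, dissect the opaque ones, and score yolk, swallowed matter and feces separately. My yolk claims will cover only the days before anything foreign appears. If the size gap opens afterward, my paragraph must offer both explanations.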